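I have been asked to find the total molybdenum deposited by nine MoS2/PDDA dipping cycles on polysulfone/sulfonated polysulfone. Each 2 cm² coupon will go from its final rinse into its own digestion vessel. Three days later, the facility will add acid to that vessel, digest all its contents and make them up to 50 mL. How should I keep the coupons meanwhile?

A little clean water is the obvious choice, though it means soaking a deposit that has only just been laid down. Loosely held layers can drift off, so that whoever retrieves the support gets less than was applied. Never-dried MoS2 does sometimes peel from this material, which would spoil a filtration test.

But loss can lower my result only if the lost material escapes analysis. Nobody will retrieve the coupon or pour anything away. Attached and floating molybdenum end up in the same 50 mL.

I would dry these membranes for 10 minutes at 60 °C if I needed the coating to stay on in water. For total molybdenum, that changes nothing. I will add a small, fixed volume of ultrapure water, cap the vessels and send them with the usual blanks.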